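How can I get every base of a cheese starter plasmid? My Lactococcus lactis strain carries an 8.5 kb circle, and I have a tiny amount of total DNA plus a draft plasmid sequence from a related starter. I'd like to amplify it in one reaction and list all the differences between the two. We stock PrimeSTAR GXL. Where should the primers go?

Point them toward each other in unique sequence, with nonoverlapping sites and 5′ ends about 130 bp apart. Surprisingly, the little amplicon won't crowd out everything else. GXL also produces your entire circle plus 130 bp, nearly as efficiently as back-to-back primers would, and those would conceal about 50 bases. Cut out the upper band and sequence it. Each binding site recurs internally, so call it from reads continuing beyond that primer's 5′ end. Detecting mismatches there hasn't been directly tested, so check mixed calls with flanking primers.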